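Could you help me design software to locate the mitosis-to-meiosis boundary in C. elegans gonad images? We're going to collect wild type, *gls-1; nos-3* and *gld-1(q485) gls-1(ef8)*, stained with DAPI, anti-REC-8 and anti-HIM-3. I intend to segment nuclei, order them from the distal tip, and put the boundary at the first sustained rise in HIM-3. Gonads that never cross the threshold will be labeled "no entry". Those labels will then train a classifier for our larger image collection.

Your threshold would label the *gld-1 gls-1* gonads "no entry", and the classifier would learn that mistake. Nearly all of them do enter meiosis, but without detectable HIM-3. The stain works in your other two genotypes, so testing the software on those would hide the error.

1. Add a phosphorylated SUN-1 (pSUN-1) stain before collecting images, using the phospho-specific antibody at 1:1000.
2. For every nucleus, extract nucleoplasmic REC-8 intensity, pSUN-1 intensity and a crescent-shape score from DAPI.
3. Propose a boundary where REC-8 steps down and crescents begin. Do not require REC-8 to reach background.
4. Accept it when a zone of pSUN-1-positive nuclei accompanies it, filtering out isolated hits.
5. Output "no entry" only when nucleoplasmic REC-8 persists throughout and meiotic shapes and marker signals are absent. Route conflicting cases to a person.

For any images that lack pSUN-1, use REC-8 and shape, and store the markers used with each call. Train the classifier on these labels, and keep HIM-3 intensity as a descriptive output that can never trigger "no entry" by itself.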